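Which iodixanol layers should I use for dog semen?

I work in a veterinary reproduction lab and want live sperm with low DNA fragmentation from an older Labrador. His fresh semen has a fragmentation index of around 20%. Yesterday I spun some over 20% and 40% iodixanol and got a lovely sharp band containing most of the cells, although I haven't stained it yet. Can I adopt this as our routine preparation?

Best answer: Stain it first, because a band containing most of the cells may contain most of the damage. With stallion semen, 40% stops dead and fragmented sperm as well as healthy ones. What sorts them is an intermediate density, about 30% or 1.163 g/ml. Semen is loaded at that concentration between 40% and 20%, and the good cells rise to the 20%/30% boundary.

Even the equine evidence is sparse, so find your own canine values. Centrifuge portions over individual layers spanning 20–60%. The lowest concentration at which the number getting through stops falling becomes your cushion. Next, put most of your effort into the lighter layers. Find one that holds up intact sperm but lets fragmented ones through, and a still lighter one that intact sperm sink through.

Adjust the semen to the first of those, with the cushion underneath and the second on top. Try 20 minutes at 1,000 × g and take the upper interface. Compare fragmentation, viability, motility and morphology across all bands and the unspun semen. Count your yield too, since losses may be substantial.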